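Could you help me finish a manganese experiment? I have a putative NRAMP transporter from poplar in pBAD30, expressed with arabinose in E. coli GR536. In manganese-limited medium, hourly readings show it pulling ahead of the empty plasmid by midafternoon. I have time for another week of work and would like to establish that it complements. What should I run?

Most people would add replicates against empty plasmid, but that could just reproduce an artefact. Unmodified pBAD30 promotes killing by this strain's ϕ80 prophage, and even unrelated inserts can lessen it. Spend the week comparing both cultures with untransformed GR536 and an inactive NRAMP mutant, in limited and replete media. Take six-minute readings and inspect linear plots for stalls under OD600 0.25. Titre supernatants collected then on a phage-sensitive lawn. If the inactive mutant grows like untransformed cells, make it your baseline, and require an advantage specific to manganese limitation.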